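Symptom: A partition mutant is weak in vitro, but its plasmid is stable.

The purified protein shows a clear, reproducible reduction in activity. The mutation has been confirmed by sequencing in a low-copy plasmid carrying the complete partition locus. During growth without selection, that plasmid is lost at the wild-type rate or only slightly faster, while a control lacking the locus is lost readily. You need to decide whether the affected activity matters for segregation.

Move the whole operon to a compatible low-copy vector and retest it against a plasmid carrying the centromere without partition genes or a killing system. Expression next to the centromere can conceal a serious defect, even under a constitutive promoter. Separation can turn a marginal increase in loss into one of several hundredfold.

Calibrate with wild type and empty vector, adjusting expression for full wild-type stability instead of native protein levels. Maintain selection only for the operon vector, and sample unstable strains early. Calculate L = 1 − (Fₙ/F₀)^(1/n), with F the fraction carrying the test plasmid and n the generations elapsed. Compare each rate with wild type and the partition-free ceiling.

If loss rises, rule out altered protein levels, copy number, DNA binding, partner binding and self-association before blaming the activity you measured. Report the native-locus result as well, because sensitized rates do not predict natural ones.

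If loss stays low, remain cautious. This test bypasses autoregulation defects, and its support comes from mini-F alone. In another system, check its sensitivity with a known weakened allele.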